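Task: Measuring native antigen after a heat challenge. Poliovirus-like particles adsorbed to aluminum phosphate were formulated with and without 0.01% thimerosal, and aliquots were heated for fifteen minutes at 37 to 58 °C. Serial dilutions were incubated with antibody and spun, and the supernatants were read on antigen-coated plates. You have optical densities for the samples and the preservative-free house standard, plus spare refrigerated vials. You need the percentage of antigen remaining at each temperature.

The signal comes from antibody that the sample failed to capture, so low optical density (OD) reads as more antigen. Spinning removes adjuvant, but thimerosal follows the supernatant onto the plate. There it can lower the maximum OD and change the slope, apparently by affecting the coating antigen or antibody. The house standard could therefore overstate potency and hide losses, by an amount that is not established.

**Check:** Overlay unheated curves with and without thimerosal, leaving plateaus and slopes unconstrained.

**Remedy:**

1. Rerun each formulation's heated samples beside its own unheated 4 °C vial, identical in antigen, adjuvant, buffer and preservative. Dilute them alike.
2. Fit that reference to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal antigen concentration.
3. Fix its top, bottom and slope for samples of that formulation only.
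4. Report 100 × reference EC50/sample EC50.

**Acceptance:** Samples must follow their reference's shape. Require 80–120% recovery of known dilutions and relative standard deviations within 20%. Compare formulations within one run, because half-loss temperatures can shift a few degrees between days.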